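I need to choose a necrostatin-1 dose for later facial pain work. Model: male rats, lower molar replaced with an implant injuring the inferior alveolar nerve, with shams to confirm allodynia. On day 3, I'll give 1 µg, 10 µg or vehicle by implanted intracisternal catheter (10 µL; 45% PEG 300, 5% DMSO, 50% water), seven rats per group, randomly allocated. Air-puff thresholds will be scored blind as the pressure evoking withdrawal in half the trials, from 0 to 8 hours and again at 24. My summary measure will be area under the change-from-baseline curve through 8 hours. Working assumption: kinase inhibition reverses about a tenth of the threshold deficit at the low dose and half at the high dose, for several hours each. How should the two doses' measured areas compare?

Let's call the injury-induced threshold deficit D and sketch two humps above the day 3 baseline. One reaches 0.1D and the other 0.5D. Area is height times effective duration, so if each lasts the equivalent of roughly four hours, we get 0.4D and 2D in pressure-hours. Our eight-hour window should capture both, and partial reversal should leave thresholds below the testing ceiling.

Could the solvent distort this? The mixture is strongly hypertonic and arrives beside the trigeminal brainstem, so brief irritation or sensory depression is possible. However, 10 µL disperses into roughly a few hundred microlitres of cerebrospinal fluid, bringing us towards 1 to 2% PEG and about 0.2% DMSO before clearance. To rival the high dose, it would have to shift thresholds by half the deficit for hours, which is unlikely. All groups also receive the same solvent, so we can subtract the vehicle area, along with any shared drift from repeated testing. That matters most for the small low-dose area.

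We should also consider that necrostatin-1 inhibits indoleamine 2,3-dioxygenase as well as RIPK1. To upset the ranking, that action would have to cancel most of the high dose's benefit, whereas it would more plausibly add a little relief. It chiefly limits later mechanistic claims, for which Nec-1s would be a useful check.

So we expect the 10 µg area to be roughly five times the 1 µg area after vehicle subtraction, and somewhat more if the higher dose lasts longer. With seven rats, the low dose may be indistinguishable from vehicle, making the ratio much less precise than the ranking. On your assumption, 10 µg is the dose to take forward.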